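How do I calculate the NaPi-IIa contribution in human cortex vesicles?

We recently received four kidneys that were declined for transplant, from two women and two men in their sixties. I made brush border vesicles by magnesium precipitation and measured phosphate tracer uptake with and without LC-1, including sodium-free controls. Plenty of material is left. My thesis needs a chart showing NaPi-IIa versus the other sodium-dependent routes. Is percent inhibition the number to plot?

Best answer: You can plot it, but label it "total SLC34." Despite being published as a human NaPi-IIa inhibitor, LC-1 hits IIb and IIc too. People get away with this in mice, which have hardly any IIb/c activity. With your material, expect it to overshoot the IIa share by about 20–40 percentage points, possibly doubling it.

No recalculation can recover the split from your present counts. Use your leftovers for a run that includes BAY-767, which is selective for IIa.

Start with dose curves for both drugs on your own vesicles, from 1 nM to 100 µM, instead of borrowing doses from cell culture. Putting 100 µM in the uptake solution is likely to inhibit most, and neither will dissolve beyond that.

Next, set up vehicle, BAY-767 and LC-1 for every kidney, with three NaCl and three KCl replicates apiece. Everything gets 1% DMSO. Allow ten seconds at 25°C and pH 7.4 so you stay in the linear range.

For each treatment, take NaCl minus KCl. If vehicle gives V, BAY-767 gives S and LC-1 gives P, your chart has three segments:

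- NaPi-IIa accounts for 100 × (V − S)/V.
- NaPi-IIb/c accounts for 100 × (S − P)/V.
- Non-SLC34 routes account for 100 × P/V.

Draw one bar per donor and keep the sexes apart. You should see V ≥ S ≥ P, allowing for noise. Also make sure the drugs leave sodium-free phosphate uptake and sodium-driven leucine uptake alone.

Watch for dose curves that never flatten. Too little BAY-767 block moves real IIa activity into the middle segment, while cross-inhibition does the opposite. Too little LC-1 block swells the last segment. The selectivity evidence comes from expression systems, and any replacement drug needs testing on all three transporters at your working dose.

Finally, don't rename the middle segment "IIc" or the last one "PiT," because this assay establishes neither. Present the chart as vesicle uptake in a few donors, which may differ from reabsorption in living people.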